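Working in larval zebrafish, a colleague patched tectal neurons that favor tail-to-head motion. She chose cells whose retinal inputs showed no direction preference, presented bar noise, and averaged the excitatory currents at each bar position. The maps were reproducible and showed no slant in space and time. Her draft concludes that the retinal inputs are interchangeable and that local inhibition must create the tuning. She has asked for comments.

This conclusion could credit inhibition with tuning that excitation supplies. An unslanted map argues against a kinetic gradient, but even under voltage clamp it blends the profiles of overlapping afferents. Inputs that share a time course yet differ in size, orientation or surround can produce nearly as much selectivity.

The central experiment should map those afferents separately. Image glutamate in small dendritic regions, since merged terminals look falsely broad. Show bar noise at several orientations, scaling bar width to the fish's receptive fields, until split halves agree. Read kinetics at each field's center, width at half maximum, and surround from the flanks. Regress these and orientation on receptive field position along the preferred axis, allowing for cell and larva. Look especially for fields that grow, or rotate from perpendicular to parallel, along the preferred path.

Then add the fitted inputs, predict unused motion trials at several speeds, and see how much tuning disappears as each property is made uniform. This check matters because the spatial mechanisms rest on feedforward models. Inhibition remains possible and needs its own measurement.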